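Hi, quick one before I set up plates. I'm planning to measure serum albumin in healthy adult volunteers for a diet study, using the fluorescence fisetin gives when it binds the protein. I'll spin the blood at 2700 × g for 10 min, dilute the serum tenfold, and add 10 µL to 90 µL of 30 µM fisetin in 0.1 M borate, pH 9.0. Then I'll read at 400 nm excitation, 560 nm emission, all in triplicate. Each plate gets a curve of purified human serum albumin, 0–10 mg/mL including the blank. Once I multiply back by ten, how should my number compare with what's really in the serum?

The first step is to place the samples on the curve. Healthy serum contains roughly 35–50 mg/mL albumin, so tenfold dilution gives 3.5–5 mg/mL, near the middle of the standards. Each well then holds about 5–7.5 µM albumin against 27 µM fisetin, and even the top standard supplies only about 15 µM. The probe remains in excess, and any curvature will show in the standards.

The main question is whether small serum molecules, absent from the standards, could add fluorescence, quench it or alter binding. Serum is diluted a hundredfold in the well, leaving roughly 1.5 mM salt and 0.25 mM bicarbonate against 90 mM borate, far too little to shift pH or binding appreciably. Bilirubin absorbs at 400 nm, but at roughly 0.1–0.2 µM it removes only around one percent of the light and occupies at most a few percent of the albumin. Native serum fluorescence at 560 nm should also be small beside that of micromolar bound probe. A bias of ten percent would probably require markedly jaundiced, haemolysed or lipaemic samples.

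Fatty acids deserve separate thought, since they stay bound to albumin through dilution and vary with diet. Healthy serum typically carries around one per albumin molecule or fewer, spread among several binding sites. Substantial interference would be more plausible at several per molecule, so any effect should be modest unless the study involves prolonged fasting or similarly strong lipolysis.

The result should therefore closely match the true serum albumin, typically about 35–50 mg/mL, with no large bias expected in either direction. Provided the 0–10 mg/mL values describe the standards before the same 10 µL plus 90 µL addition, the dilution in the well cancels and ten is the correct multiplier. A curve reading of 4.3 mg/mL means 43 mg/mL in serum.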